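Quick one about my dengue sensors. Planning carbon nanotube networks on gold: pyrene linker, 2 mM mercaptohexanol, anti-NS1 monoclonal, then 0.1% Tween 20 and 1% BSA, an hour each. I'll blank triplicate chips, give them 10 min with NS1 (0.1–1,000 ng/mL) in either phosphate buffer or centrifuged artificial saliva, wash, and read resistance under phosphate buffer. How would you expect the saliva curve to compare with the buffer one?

Nanotube immunosensors are normally worked out with purified antigen in clean buffer. They rely on the antibody binding well, on constant pH and ionic strength during the reading, and on little else remaining on the tubes. I need to see which of those artificial saliva would upset.

Its salts could change charge screening and shift the resistance if I measured in it. Here, though, the chips are washed and read under phosphate buffer, so both sets are measured in the same electrolyte. Saliva only has to permit capture for ten minutes, and a roughly neutral, dilute salt mixture should do that. It also normally lacks the proteases and antibodies of real saliva.

Could protein stick directly to the surface and imitate capture? Bare nanotubes adsorb protein readily, but Tween and BSA cover the exposed carbon, mercaptohexanol covers the gold, and the wash removes loosely held material. Many artificial salivas contain no protein at all. With a mucin recipe, a small residue could rival the signal at 0.1 ng/mL, but it is unlikely to dominate the curve.

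Mucin or a cellulose thickener could also slow NS1 delivery, since centrifugation leaves dissolved polymer behind and ten minutes is probably short of equilibrium. Even with diffusion-limited capture, doubling the viscosity would cut binding by only roughly 30%, a small shift across four decades of concentration. Only a markedly thick formulation would change my expectation.

I would expect the saliva curve to track the buffer curve closely, with the same direction of response, a similar slope against log concentration, and perhaps slightly smaller signals and more scatter at the bottom. I would use NS1-free artificial saliva, incubated and washed identically, to set its zero and detection limit. Agreement would establish performance in that formulation, with patient saliva still to be tested.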